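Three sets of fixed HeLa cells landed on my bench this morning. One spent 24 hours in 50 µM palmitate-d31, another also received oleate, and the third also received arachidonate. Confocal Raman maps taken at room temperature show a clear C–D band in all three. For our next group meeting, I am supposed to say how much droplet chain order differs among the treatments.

The palmitate-only set decides which standards I need. Its droplets will probably be ordered, with a narrow band at low wavenumber. Mixing palmitic acid-d31 into oleic acid would mirror the feeding, yet I cannot expect any proportion to reproduce that band. Nearly pure DPPC-d62 comes close, and adding DOPC reaches the fluid end too.

So I'll dry chloroform mixtures of those phospholipids onto calcium fluoride, stepping x = DOPC/DPPC-d62 by 0.5 from 0 to 8. About ten readings per spot will show whether each is uniform, and overlays will show whether they match my treatments.

From slope-corrected, normalized spectra over 2000–2300 cm⁻¹, I'll build a continuous y(x). Each strong pixel then gets a least-squares fit to nonnegative amounts of y(x) and measured background, plus a straight baseline.

I expect an order index near 0 for palmitate alone, and up to roughly 5–8 with unsaturated fat. I won't make much of gaps at that upper end. Anything peaking below pure DPPC-d62 goes on the slide as out of range.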